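Can a repeatable answer still leave something out? In gene counting by PCR, a variant under a primer can stop one copy from amplifying. The count then comes out as a tidy integer, one too low, every time. Any method that must recognise its targets first can omit the unrecognised ones without looking faulty.

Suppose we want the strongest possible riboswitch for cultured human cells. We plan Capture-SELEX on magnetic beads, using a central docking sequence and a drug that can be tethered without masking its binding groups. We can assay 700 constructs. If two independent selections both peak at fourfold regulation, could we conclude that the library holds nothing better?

We could not, because both runs share one recognition step. The capture oligonucleotide corresponds to the primer, and an aptamer that folds up its docking sequence to the uncounted copy. Capture selects against such aptamers, so fourfold may understate the library. Limited evidence from yeast shows that they can include the best regulator, which remains a suspicion in human cells. Unlike a second PCR, the alternative method also demands a search, because it rewards binding alone.

1. Run a separate column arm for about ten rounds, eluting with roughly 500 µM free drug.
2. Assay about 100 clones per pool from both arms in human cells.
3. Spend the remaining capacity on late column pools, even if they look inactive.
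4. Retest outliers and measure their hybridisation to the capture oligonucleotide. A superior switch that pairs poorly would confirm the suspicion.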